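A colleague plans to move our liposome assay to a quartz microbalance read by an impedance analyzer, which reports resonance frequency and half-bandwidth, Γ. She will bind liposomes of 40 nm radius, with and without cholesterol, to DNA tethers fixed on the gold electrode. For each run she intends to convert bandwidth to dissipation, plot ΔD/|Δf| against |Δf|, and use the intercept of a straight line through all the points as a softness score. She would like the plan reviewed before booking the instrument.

The measurement is suitable, but the score should be replaced by a reading taken at the same |Δf| in every run.

An impedance analyzer measures the same damping as a ring-down QCM-D, so the known behavior of DNA-tethered liposomes applies. Their ΔD scales roughly with |Δf| to the power 0.85, and the ratio gains about 40% with each tenfold reduction in shift. Her plot will bend upward toward the vertical axis, and the intercept will depend on how far each run extends. If cholesterol changes how many liposomes attach, she will get different scores even without a change in softness.

The revised procedure is as follows.

1. Convert the half-bandwidth change using ΔD = 2ΔΓ/f, where f is the resonance frequency of the overtone being measured and ΔΓ has not been divided by the overtone number.
2. Use that overtone for every sample, with a single convention for normalizing Δf. Check the export settings, as the two instruments may differ.
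3. Hold the buffer and tether constant, and verify that both preparations have the same radius. Larger liposomes dissipate more at a given shift, which could pass for softness.
4. Take the baselines for frequency and bandwidth just before binding starts, so that offsets do not skew the early ratios.
5. Find the run with the smallest final |Δf|, and choose a target a little below it, provided this is well above noise.
6. Interpolate ΔD at that target in each run and divide by the target. The drift common to the samples cancels in this comparison.

None of this needs extra instrument time. She should make the booking, drop the intercept from her spreadsheet, and judge the effect of cholesterol from the ratios at the target shift.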